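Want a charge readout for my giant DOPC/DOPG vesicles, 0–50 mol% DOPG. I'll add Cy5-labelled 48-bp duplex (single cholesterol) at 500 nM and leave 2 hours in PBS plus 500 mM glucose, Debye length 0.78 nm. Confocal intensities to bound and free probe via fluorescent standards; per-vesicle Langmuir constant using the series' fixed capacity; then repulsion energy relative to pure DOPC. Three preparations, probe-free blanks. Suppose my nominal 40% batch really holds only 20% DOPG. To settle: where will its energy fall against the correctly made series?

A probe molecule responds only to the surface it meets. Within the first minutes it diffuses to a vesicle, and its cholesterol inserts, drawing the nearest phosphates to within about a nanometre of the headgroups. At a Debye length of 0.78 nm, those phosphates feel the DOPG while most of the duplex is screened. Over the following two hours, the single anchor can leave and reinsert, allowing coverage to approach equilibrium. Imaging in the same solution preserves that state, because no wash pulls the probe off. Throughout, the mislabelled batch presents the same surface as a correctly made 20% batch.

The fixed capacity deserves consideration, since DOPG might change the number of probes that fit as well as their affinity. That would bias the Langmuir constants, especially near saturation, and could distort the curve of energy against composition. To displace this batch from the 20% point, however, capacity would have to differ between two membranes of the same composition. Both receive the same bias, so it cancels in this comparison.

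The probe could also encounter a depleted solution if one preparation contains more vesicles. Measuring free probe directly accounts for that. Nor should the membrane lose its charge during the wait, because DOPG stays ionised in PBS and its two long chains make exchange through water very slow.

The batch's repulsion energy should therefore coincide with the correctly made 20% point, within preparation scatter. Calculated as kT ln(K for DOPC/K for the batch), it will be positive but below the true 40% value. As a rough estimate it will be half to two-thirds of that value, since surface potential rises less than proportionally with charge. Plotted at its nominal 40%, it will fall below the curve, and reading across to the calibration will return about 20% DOPG.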